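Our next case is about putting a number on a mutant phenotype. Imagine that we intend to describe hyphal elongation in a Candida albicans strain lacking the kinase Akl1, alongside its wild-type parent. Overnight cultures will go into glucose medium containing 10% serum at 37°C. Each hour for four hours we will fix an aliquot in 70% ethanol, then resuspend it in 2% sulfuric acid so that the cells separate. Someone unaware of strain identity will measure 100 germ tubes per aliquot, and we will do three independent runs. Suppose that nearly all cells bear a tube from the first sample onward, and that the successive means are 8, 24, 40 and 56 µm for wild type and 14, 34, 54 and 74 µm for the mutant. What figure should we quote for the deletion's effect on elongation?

If the quoted figure proved wrong despite blinding and replication, the unseen step would most plausibly be sample preparation. Ethanol and acid could shrink filaments, or long hyphae could break or remain tangled and escape measurement. Shrinkage shared by both strains cancels in a ratio, however, and creating this difference would require the wild type to shrink about a fifth more than the mutant, which is unlikely with rigid walls. Losing long hyphae should flatten the later points, yet both series rise by constant increments. Preparation is therefore an improbable culprit.

The other route to error is treating length as elongation rate. The mutant is 75% longer at one hour but 32% longer at four, because length also reflects when growth began. Extrapolating backwards gives apparent starts at roughly 30 minutes for wild type and 18 for the mutant. Slopes remove that offset, and since nearly all cells already bear tubes, late germination cannot appreciably dilute the means.

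The wild type gains 48 µm in three hours, or 16 µm/h, and the mutant gains 60 µm, or 20 µm/h. The figure to quote is a 25% higher elongation rate, or 4 µm/h faster, between one and four hours.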